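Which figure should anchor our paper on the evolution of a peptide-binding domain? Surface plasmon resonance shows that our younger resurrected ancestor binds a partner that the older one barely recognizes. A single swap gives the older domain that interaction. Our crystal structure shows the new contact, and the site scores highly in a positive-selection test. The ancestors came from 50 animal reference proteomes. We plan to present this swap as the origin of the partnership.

The usual choice is the gain-of-binding mutant beside the structure, but neither tells you when the residue appeared. Nor does the selection score, which repeated later gains could also raise. With scattered reference species, those gains can collapse into a single apparent event on your branch.

I would anchor the paper with a densely sampled tree colored by residue. Mine genomes and transcriptomes for all usable homologs, concentrating on early splits inside each descendant group and on close outgroups. Redo the phylogeny and both ancestral domains, and relist their differences. Display the posterior probabilities at both nodes, count the gains, and check placement across subsamples of increasing size. Separate nested patches of color, with early splits lacking the residue, point toward convergence.

Then return to the instrument with the revised older domain. If candidates are numerous, begin with those within about 10 Å of the peptide and retained in most descendants. Include combinations, and repeat the best in another reconstruction.

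Your original answer may survive. Until you know, say that the swap is sufficient for binding and that its timing rests on the present sampling.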